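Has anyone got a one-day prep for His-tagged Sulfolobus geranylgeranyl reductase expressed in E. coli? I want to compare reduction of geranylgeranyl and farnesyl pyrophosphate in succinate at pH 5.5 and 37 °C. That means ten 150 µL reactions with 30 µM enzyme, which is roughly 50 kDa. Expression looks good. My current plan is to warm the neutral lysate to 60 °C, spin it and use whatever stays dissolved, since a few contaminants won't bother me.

Use a small cobalt or nickel resin purification and drop the 60 °C step. Heat-enriched preparations of this reductase can look fine at neutral pH and then largely precipitate at pH 5.5, so you could miss real activity on either substrate. Unheated, affinity-purified enzyme copes with that change.

You need 30 × 1.5 × 50 / 1000 = 2.25 mg, so allow 20 to 25 mL of well-optimized autoinduction culture. Give the cells an hour at 37 °C in 0.1 M Tris pH 8.0 containing 1 mg/mL lysozyme and 0.1 mM PMSF. Clarify, bind and wash at neutral pH. Elute with a minimal volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. Keep this at pH 7.4, because you get less back at 5.5. Add the 100 mM succinate only when building the reactions, and measure the resulting pH.

The evidence is only qualitative, so try one mock reaction for the full incubation first. Centrifuge it, check by SDS-PAGE that the enzyme is in the supernatant rather than the pellet, and confirm that geranylgeranyl pyrophosphate is reduced.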